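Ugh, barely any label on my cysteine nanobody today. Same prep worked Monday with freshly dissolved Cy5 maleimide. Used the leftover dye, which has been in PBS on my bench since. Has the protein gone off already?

Your protein is probably fine, and the dye is the likely culprit. Maleimides hydrolyze in PBS over hours to days at room temperature, leaving dye that looks just as blue but no longer reacts with cysteine. Discard the leftover solution and repeat with fresh dye:

1. Reduce the nanobody with 1 mM TCEP for 20 to 30 minutes on ice, since the free cysteine may have oxidized since Monday. Keep this gentle to spare the internal disulfide.
2. Desalt into PBS with 1 mM EDTA at pH 7.0 to 7.4, aiming for roughly 50 µM protein.
3. Dissolve fresh dye at 10 mM in anhydrous DMSO and immediately add a threefold to fivefold molar excess to the protein.
4. Leave it for one to two hours on ice in the dark, then desalt to remove free dye.

If Monday's protocol differed, stick with that, since it worked. You can probably also rescue today's sample by desalting and relabeling it, provided you didn't quench with a cysteine blocker such as NEM.

Should fresh dye fail too, run a nonreducing gel. A band near 30 kDa indicates disulfide dimer that needs more reduction, while smaller fragments or visible precipitate would justify a new aliquot.

Store the remaining DMSO stock in single-use aliquots, desiccated at −20 °C or colder, and warm each before opening.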